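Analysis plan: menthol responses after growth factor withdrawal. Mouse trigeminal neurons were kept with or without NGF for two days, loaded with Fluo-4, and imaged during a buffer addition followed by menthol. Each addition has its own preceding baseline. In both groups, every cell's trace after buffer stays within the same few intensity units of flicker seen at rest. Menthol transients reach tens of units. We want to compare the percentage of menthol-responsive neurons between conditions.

A hurried count of every upward deflection would mistake flicker for menthol responses, so we need a noise threshold. The buffer recordings can supply it. They would be unsuitable on their own if pretreatment made neurons respond to the pipetting, because real transients would then raise the threshold and hide agonist responders. That circumstance calls for a fixed ceiling on the threshold. Here, no cell in either group leaves its resting range after buffer, so we will use the ordinary calculation without a ceiling.

1. For each cell and addition, we will subtract the immediately preceding baseline from the smoothed peak to obtain ΔF.
2. Each well's threshold will be the mean of its buffer ΔF values plus three standard deviations.
3. A neuron will count as responsive when its menthol ΔF exceeds that threshold.
4. We will calculate the percentage for each well and compare conditions across independent cultures.

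The report will include buffer amplitudes plotted by condition, so readers can see that the control measured only noise.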